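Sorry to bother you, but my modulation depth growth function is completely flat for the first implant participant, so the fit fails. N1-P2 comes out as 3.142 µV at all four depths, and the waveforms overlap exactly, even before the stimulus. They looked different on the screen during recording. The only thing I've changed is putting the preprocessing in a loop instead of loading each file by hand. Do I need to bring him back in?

No, you almost certainly don't need him back. Separate recordings never have identical prestimulus noise, so your loop is very likely processing or saving the same data four times. The differences you saw on screen suggest that the recordings are fine.

Back up the raw files before rerunning anything. Then check whether the load command still contains a fixed filename or index from when you worked by hand. Next, check whether you load into one variable but preprocess an older one left in the workspace. Finally, make sure each result gets its own slot and output filename. In Python, appending the same object and modifying it in place can also do this, so create a fresh one each time.

Clear the workspace and print the filename and a few samples on each pass, both after loading and after preprocessing. Wherever the values first become identical is where the bug is. If they stay different, look at the storage, measurement and plotting indices. Once it's fixed, process one depth by hand and confirm that it matches the loop.

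If the files are identical even when loaded by hand, export them again from the acquisition computer. You'd only need another session if the originals had been overwritten with no backup.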